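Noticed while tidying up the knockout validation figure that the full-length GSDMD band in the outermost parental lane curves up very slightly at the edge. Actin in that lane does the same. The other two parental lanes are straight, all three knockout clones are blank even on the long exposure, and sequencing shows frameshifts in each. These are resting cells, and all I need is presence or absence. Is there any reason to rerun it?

No, there's no reason to rerun it. A slight curve in the outermost lane is an ordinary edge effect from uneven heating or current, and actin bending the same way shows that it comes from the gel. It has no bearing on presence or absence.

You have two straight parental lanes, three clones that are blank on a long exposure, and frameshifts in each. With actin present in the knockout lanes, that is convincing validation, and resting cells are the right material for showing loss of full-length protein.

Keep the lane as it is, label the size markers, and put the uncropped blot and long exposure in the supplement. Then go ahead and finish the figure.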